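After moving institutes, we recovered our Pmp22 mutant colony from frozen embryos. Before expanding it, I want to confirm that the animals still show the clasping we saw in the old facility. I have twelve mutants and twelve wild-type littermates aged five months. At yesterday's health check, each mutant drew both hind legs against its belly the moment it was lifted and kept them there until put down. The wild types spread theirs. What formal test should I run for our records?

Most people would start with a standard thirty-second clasping test, and that is the right choice here. It becomes inadequate when animals are so mildly affected that they stay spread at first and close over several minutes. Before calling such mice normal, you would film six unbroken minutes and measure hindlimb angles at 1–2 and 4–5 minutes. Yours retract their legs on being lifted, so prolonged hanging would add stress without helping detection.

1. Write down the scoring rule before you start. Reuse the definition from your former facility if you have it, so that the records are comparable. Otherwise, define a positive result as both hindlimbs being drawn toward the abdomen and held there, and specify the minimum holding time.
2. Ask someone else to assign codes and mix the testing order. Test both genotypes in the same room during the same session.
3. Following your approved protocol, suspend each mouse by the tail for thirty seconds, clear of anything it could grab. Film it with the abdomen in view, stop if it shows distress, and return it to its cage.
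4. Have an observer who does not know the genotypes record whether each animal clasps and how soon. Movements made while twisting or climbing should not count.
5. Tabulate the number of positive animals out of twelve in each group, counting each mouse once. Fisher's exact test is suitable if you need a formal comparison. Should the controls also clasp, look into handling and background strain.
6. Enter the age, scoring rule and thirty-second duration in the colony record, and save the videos.

If the formal scores match what you saw yesterday, record that the clasping phenotype is retained and expand the colony. Clasping has several possible causes, so add rotarod and nerve conduction measurements if you later need to characterize the neuropathy itself.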